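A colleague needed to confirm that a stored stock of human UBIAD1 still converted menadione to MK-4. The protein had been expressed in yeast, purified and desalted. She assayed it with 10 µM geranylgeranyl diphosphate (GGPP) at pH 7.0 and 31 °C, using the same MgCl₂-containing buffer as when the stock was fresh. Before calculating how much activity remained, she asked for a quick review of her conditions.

Her conditions are appropriate. Added magnesium suppresses MK-4 formation in crude microsomes at about 100 nM GGPP, even though it stimulates their geranyl and farnesyl reactions. She has purified, desalted enzyme at 10 µM GGPP, which magnesium stimulates and which works best at her pH and temperature. She should keep the buffer and divide the stored rate by the fresh rate as planned. Since behaviour differs between labs for untested reasons, she can confirm the stimulation with an unsupplemented tube, and should recheck magnesium and pH for any different preparation.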